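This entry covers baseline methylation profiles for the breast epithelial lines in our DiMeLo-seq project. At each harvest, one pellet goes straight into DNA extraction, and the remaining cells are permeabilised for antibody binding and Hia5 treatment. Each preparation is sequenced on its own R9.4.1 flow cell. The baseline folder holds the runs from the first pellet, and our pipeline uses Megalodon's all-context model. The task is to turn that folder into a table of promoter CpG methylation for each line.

The baseline pellet is removed before Hia5 is added, so its reads carry no enzymatic 6mA. Megalodon's all-context model miscalls CpGs when methylated adenines on the same molecule disturb the signal. That would be a reason to use Nanopolish or nanoHiMe on labelled reads, but the normal pipeline is right for this folder.

1. Run Megalodon with the usual model and the human reference, because it calls CpGs well in the absence of 6mA.
2. Keep the cytosine calls at CpG sites and ignore the adenine output, which holds no information about antibody binding in these samples.
3. Apply the same confidence cutoff to every line, so that filtering differences do not masquerade as biology.
4. For each promoter, report methylated calls as a share of all calls that passed. Counting uncertain calls as unmethylated would pull the estimate down.
5. Put read depth beside each value, since promoters with few reads give noisy fractions.
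6. Record the model version with the table, so that later harvests can be processed identically.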